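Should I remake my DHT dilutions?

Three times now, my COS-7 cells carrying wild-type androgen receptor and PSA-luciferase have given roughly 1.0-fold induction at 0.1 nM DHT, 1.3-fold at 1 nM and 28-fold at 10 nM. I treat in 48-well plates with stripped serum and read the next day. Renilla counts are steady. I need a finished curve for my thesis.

Your dilutions may be fine. The PSA promoter can switch on sharply between 1 and 10 nM in COS-7, at much higher doses than DHT affinity would suggest. Not everyone sees this, so check by giving those same dilutions to cells carrying a simple tandem hormone response element reporter. If that responds well at 1 nM while PSA responds only at 10 nM, the promoter is probably responsible.

Then add 2, 3, 5, 30 and 100 nM and let the fitted Hill slope float. Your rise is too steep for a slope of one.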